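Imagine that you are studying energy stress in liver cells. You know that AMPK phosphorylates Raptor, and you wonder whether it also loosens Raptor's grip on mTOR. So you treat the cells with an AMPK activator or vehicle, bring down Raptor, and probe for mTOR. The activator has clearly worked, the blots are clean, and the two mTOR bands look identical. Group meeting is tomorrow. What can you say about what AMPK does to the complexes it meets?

You can say very little yet. Picture a thousand complexes, with AMPK sitting on ten. Let five of those lose mTOR. Your Raptor antibody samples the entire thousand, so you are asking a blot to distinguish 995 from 1,000. Now collect only the ones attached to AMPK, and you are comparing five with ten.

So change the bait to the kinase. Use an antibody that recognizes AMPK whether or not it is active, start with milligrams of lysate, and check that the interaction survives your buffer. Probe for AMPK, Raptor and mTOR, with inputs and control IgG alongside.

Then divide mTOR by Raptor, and Raptor by AMPK. If activation lowers the first number and leaves the second alone, the bound complexes differ in composition. If both subunits fade together, AMPK is merely holding fewer complexes.

We are extrapolating from limited work on Akt, so repeat the experiment and see whether inhibiting AMPK prevents any shift. And remember that a kinase favoring already unpartnered Raptor could give you the same pattern.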